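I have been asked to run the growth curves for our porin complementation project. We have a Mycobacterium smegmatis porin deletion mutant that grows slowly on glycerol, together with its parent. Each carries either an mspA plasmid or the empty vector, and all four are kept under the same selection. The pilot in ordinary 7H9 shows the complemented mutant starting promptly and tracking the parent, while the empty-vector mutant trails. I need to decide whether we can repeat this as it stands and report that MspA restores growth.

MspA rescue in 7H9 makes me stop to think about metals. When a slow-growing mycobacterium has ESX-5 under conditional control, adding the porin can make the medium's ordinary copper and zinc inhibitory. Either metal is enough, and the lag can appear before any repression. For such a strain I would mix the base myself and leave out both.

This organism is M. smegmatis, however. It has no ESX-5 system to impair, and MspA is its own main porin, with which it normally grows well in 7H9. I am returning a native protein to a cell that ordinarily has it, so the combination that causes the trouble is absent. Custom medium would cost time without helping to answer the question.

I will keep the 7H9. I will wash exponential precultures of all four strains, start independent replicates at the same density with matched antibiotics, and follow OD600 into stationary phase. If the complemented mutant again matches the parent while the empty-vector mutant stays slow, I will report straightforward complementation.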